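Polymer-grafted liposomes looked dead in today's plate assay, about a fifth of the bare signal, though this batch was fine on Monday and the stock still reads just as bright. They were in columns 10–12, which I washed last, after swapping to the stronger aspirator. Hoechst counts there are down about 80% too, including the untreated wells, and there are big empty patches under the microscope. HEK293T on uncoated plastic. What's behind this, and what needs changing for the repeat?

You almost certainly washed the cells off. Hoechst counts fell as much as the signal, untreated wells were hit too, and HEK293T cells barely grip bare plastic, so the stronger aspirator explains it. The liposomes look fine, since a fifth of the signal from a fifth of the cells is about the same uptake per cell.

For the repeat, coat the plate with poly-D-lysine at 50 to 100 µg/mL for an hour, rinse well with sterile water, and seed to reach 70 to 80% confluence. Go back to the gentler aspirator or use a multichannel, leaving about 30 µL behind each time. Add warm PBS containing calcium and magnesium slowly down the wall, and work a few columns at a time so the last wells don't sit dry, which may have contributed today.

Spread bare, grafted and untreated wells across the plate so that formulation isn't tied to wash order, and report background-subtracted signal per nucleus. Include cell-free coated wells with liposomes, as they can stick to polylysine. A quick look under the microscope before and after the first wash will tell you whether the cells are holding. If they still lift, read uptake by flow cytometry, washing by centrifugation.

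You can normalise today's data to Hoechst as a rough check, but I wouldn't report those columns.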